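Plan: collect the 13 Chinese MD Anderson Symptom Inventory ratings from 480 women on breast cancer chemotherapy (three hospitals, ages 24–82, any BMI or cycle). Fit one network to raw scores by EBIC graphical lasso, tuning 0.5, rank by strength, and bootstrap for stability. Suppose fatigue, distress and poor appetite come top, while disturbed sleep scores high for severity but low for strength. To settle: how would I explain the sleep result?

Let's separate the two quantities. Severity is an item's mean, whereas strength sums its absolute partial correlations with the other twelve. We could add two points to every sleep score, scale permitting, without changing a single edge. There is therefore no contradiction in sleep being severe and weakly connected.

The graphical lasso was developed for roughly Gaussian measurements from one population, so we should ask how well our ratings qualify. They are bounded from 0 to 10 and often skewed. If nearly everyone rated sleep at the top, restricted variation would weaken its edges. But a high-ranking symptom in such a sample usually still spans much of the scale, and floor effects in items such as vomiting are more likely. The histogram and a rank-based refit would confirm this.

We are also pooling ages, body sizes and cycles, which could create shared variation. However, a covariate correlating at 0.2 with each of two symptoms contributes only about 0.04 to their correlation, before conditioning and shrinkage. It would take much stronger effects to move sleep from the top to the bottom. Pooling might swap close neighbours in the ranking, but is unlikely to explain this contrast.

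Finally, strength depends on which items we include. Distress has a close partner in sadness, and appetite has nausea, while sleep has a single item. That can lower its relative rank appreciably, though it is part of what strength measures.

Provided the bootstrap supports the difference, we would say that disturbed sleep is burdensome but shares little unique variation with the other measured symptoms. Its links may run largely through fatigue and distress, while plausible drivers such as dexamethasone, hot flushes, prior insomnia and ward noise lie outside the network. Those explanations remain hypotheses. Sleep still deserves treatment in its own right, and low strength in a cross-sectional network does not show that treating it would have little wider benefit.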